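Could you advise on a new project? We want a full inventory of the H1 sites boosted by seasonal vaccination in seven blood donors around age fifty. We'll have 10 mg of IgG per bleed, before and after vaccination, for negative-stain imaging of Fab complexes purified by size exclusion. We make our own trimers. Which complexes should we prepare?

People usually fret about running out of antibody, but 10 mg is plenty at about 500 µg of digest per complex. I'd think instead about taking an inventory after purification, since weakly attached components can disappear from an otherwise handsome preparation. The bacterial enzyme formate hydrogenlyase keeps its hydrogenase activity through oxygen-free purification under hydrogen, yet nearly lacks one subunit, whose attachment the gas possibly loosens.

Your donors have decades of influenza memory. Some recalled Fabs may fit the vaccine H1 poorly and probably part from it on the column, leaving convincing maps with sites missing.

Those same Fabs can appear on an H1 like the one that originally elicited them. Make the vaccine trimer, one from your donors' childhood and one from their twenties. Pair each with each bleed, giving six separate complexes per donor. Use 10 µg of trimer, incubate for 16–20 hours at room temperature, purify and stain promptly. Judge boosting against the baseline on the same trimer, and include gains on all three in your inventory.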